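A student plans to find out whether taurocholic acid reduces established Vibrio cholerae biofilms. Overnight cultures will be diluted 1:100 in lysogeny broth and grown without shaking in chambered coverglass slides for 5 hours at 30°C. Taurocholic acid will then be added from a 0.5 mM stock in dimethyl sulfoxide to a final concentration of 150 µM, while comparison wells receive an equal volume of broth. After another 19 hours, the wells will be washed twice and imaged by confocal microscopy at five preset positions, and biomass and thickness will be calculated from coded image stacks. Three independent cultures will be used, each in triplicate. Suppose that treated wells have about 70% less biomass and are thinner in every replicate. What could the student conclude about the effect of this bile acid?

I'll start by following the bile acid from the stock into the well. Reaching 150 µM from 0.5 mM is only a 3.3-fold dilution, so the stock must make up 30% of the final volume. The treated wells therefore contain 30% dimethyl sulfoxide, while the comparison wells receive fresh broth and no solvent.

Could the solvent account for a 70% loss? At around 1% I would doubt it, but 30% is roughly 4 M, enough to stop growth, disturb membranes and probably kill many cells. The treated biofilms would stall at their five-hour state while the controls develop for another 19 hours. That alone could leave them much thinner, without anything being removed.

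Then I follow the biomass through the washes. Damaged or loosened cells are discarded, and only what stays attached is imaged. With no five-hour measurement, I cannot distinguish loss of existing biofilm from failure to grow. Consistency across replicates doesn't help, since every treated well receives the same solvent.

The student can conclude only that the mixture left less attached biomass. Nothing can be attributed to taurocholic acid, and I think the solvent is the likeliest cause. I would check the stock concentration and repeat using a 50 mM stock, giving 0.3% solvent with a matched vehicle control, or using sodium taurocholate in water. Imaging parallel wells at five hours and counting viable cells in both biofilm and supernatant would then help separate dispersal from killing or arrested growth.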